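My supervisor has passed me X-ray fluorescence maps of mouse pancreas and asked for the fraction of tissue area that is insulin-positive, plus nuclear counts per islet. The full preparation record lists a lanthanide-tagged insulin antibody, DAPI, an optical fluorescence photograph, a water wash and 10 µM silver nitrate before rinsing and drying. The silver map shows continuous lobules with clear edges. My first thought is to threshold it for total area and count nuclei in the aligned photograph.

Before relying on a silver outline, I want to know what labeled the DNA. When silver nitrate follows an iridium intercalator, flakes containing both metals can appear even at this concentration. They distort the outline and add objects to the nuclear channel, which is why iridium-stained sections should get their outline from other markers.

These nuclei were labeled with DAPI, and nothing in the record contains iridium. The partner needed for those flakes is missing. The nuclear photograph was also taken before silver touched the tissue. That incompatibility gives me no reason to reject this silver map or request new sections.

I will therefore threshold silver to make the tissue mask and check its edges against the photograph as I normally would. Next I will threshold the insulin map within that mask and divide insulin-positive area by total tissue area. Finally, I will align the DAPI image, draw the islet boundaries and count the nuclei inside each, checking by eye that touching nuclei have been split sensibly.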